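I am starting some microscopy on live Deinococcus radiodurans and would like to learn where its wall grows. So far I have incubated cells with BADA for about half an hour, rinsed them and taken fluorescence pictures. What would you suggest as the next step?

Under those conditions, BADA marks the outer wall but leaves septa essentially dark, even though they grow. Repeat the labeling with Nile Red to reveal them, and verify the contrast yourself, as the evidence is slim. Image after washing and again after one dye-free doubling, choosing newly separated pairs. Compare one starting cell's green wall and red-only septum with the corresponding stretches around a daughter pair, excluding its new septum. If the label stays put, green lengthening indicates peripheral growth, while red-only lengthening indicates growth of septum-derived wall.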